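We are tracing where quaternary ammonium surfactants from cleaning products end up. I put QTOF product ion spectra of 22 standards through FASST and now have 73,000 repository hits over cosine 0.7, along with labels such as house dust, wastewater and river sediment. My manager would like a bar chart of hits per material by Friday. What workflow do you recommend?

Plan on checking all 73,000 scores by script before drawing bars. FASST judges pared-down spectra, so unrelated compounds sharing a strong fragment can pass. Such hits may outnumber good ones, and browsing mirror plots will not remove them.

Obtain each original scan through its identifier, shelving any that are unavailable. Scale both spectra alike and align peaks one-to-one within 0.02 Da. Divide the summed products of aligned intensities by √(Σa² × Σb²), taken over every intensity in both unfiltered spectra. Plot only hits exceeding 0.7 with at least three aligned ions, and report each surfactant's pass rate.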